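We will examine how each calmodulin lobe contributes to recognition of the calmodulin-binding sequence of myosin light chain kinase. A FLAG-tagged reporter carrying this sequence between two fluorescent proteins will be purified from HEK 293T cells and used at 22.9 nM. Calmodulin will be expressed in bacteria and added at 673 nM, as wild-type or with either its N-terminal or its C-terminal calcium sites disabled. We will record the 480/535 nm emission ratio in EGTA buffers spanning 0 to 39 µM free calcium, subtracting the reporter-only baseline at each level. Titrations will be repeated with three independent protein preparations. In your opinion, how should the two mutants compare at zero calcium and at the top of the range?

One step that could do more than intended is the FLAG purification, because the reporter can bring HEK cell calmodulin with it. Substantial occupancy would give the reporter alone a calcium response and shrink your subtracted signals. However, calcium-free washing should release it, and a flat reporter-only titration would confirm that too little remains to matter.

The EGTA buffers could also affect the fluorescent proteins through pH or chloride, but matched baseline subtraction covers this. Their millimolar buffering capacity should likewise swamp any calcium carried in with 673 nM calmodulin.

What remains is the behaviour of the lobes. This sequence binds calcium-free calmodulin very weakly. With calcium, the C-terminal lobe provides the stronger anchor, and the N-terminal lobe completes the wrapped complex. Your roughly thirtyfold calmodulin excess should allow appreciable binding through one functional lobe, though it does not guarantee saturation.

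At zero calcium, I would therefore expect both mutants to sit near the reporter-only baseline, like wild-type. At 39 µM, the mutant with disabled N-terminal sites should give the larger rise in 480/535 ratio, possibly approaching wild-type, while the mutant with disabled C-terminal sites should respond less. Since amplitude reflects both occupancy and the shape of the complex, titrate calmodulin at high calcium before interpreting that gap as an affinity difference.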